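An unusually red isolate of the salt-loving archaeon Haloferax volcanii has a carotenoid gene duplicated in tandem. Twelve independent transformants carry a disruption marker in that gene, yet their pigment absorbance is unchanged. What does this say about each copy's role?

Map each insertion using flank-anchored and junction-anchored PCR before inferring redundancy. Suppose one copy drives the color and contributes a fraction q of recovered knockouts. Each independent clone misses it with probability 1 − q, so all twelve miss with probability (1 − q)^12. That is about 0.02% for equal recovery, but 54% if q is 0.05. Sequence identity does not fix q, which is unknown here. Unchanged color thus fits both redundancy and an untouched driver. Probe any unhit copy with reporters comparing the two upstream regions, remembering that only disruption proves necessity.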